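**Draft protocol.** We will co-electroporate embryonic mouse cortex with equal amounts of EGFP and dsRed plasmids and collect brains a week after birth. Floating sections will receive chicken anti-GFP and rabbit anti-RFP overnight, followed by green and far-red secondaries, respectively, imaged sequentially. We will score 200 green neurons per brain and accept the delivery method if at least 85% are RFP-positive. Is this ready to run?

**Comments.** Bleed-through is the usual objection, but green and far-red dyes imaged sequentially are well separated.

The weakness is an acceptance test that a faulty detector would also pass. A reagent that recognises both members of a pair reports them together wherever just one is present, and nobody questions the result when togetherness is expected. Here, if only half the green neurons expressed dsRed but the stain marked 80% of the rest, you would count 90% and approve a poor delivery method.

Some rabbit anti-RFP antibodies recognise EGFP as well as dsRed. How often or how strongly this happens in sections is unknown, but until it is excluded, high overlap does not establish co-expression. Red-only neurons won't exclude it, since they persist either way. Please add these steps before counting.

1. Prepare EGFP-only and dsRed-only brains, and process them exactly like the others, with every antibody present.
2. Measure far-red signal in EGFP-only neurons, from the dimmest to the brightest.
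3. If they are positive, omit the anti-RFP. Loss of signal implicates it, so replace it and repeat the controls. Persistent signal points to the secondary, the optics or autofluorescence.
4. Set thresholds from the controls, and apply the 85% criterion only once EGFP-only neurons score negative and dsRed-only neurons remain detectable.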